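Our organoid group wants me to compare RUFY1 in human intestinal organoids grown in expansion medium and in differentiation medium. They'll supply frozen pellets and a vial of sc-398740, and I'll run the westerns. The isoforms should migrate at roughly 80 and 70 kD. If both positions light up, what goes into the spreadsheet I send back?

I can't assign the lower band from its size. In HeLa lysates, this antibody picks up long RUFY1 at 80 kD, but its 70 kD band is non-specific and withstands knockdown. Organoids are untested territory, so without a knockdown that removes that band, I'll treat it as background here too. Counting a steady background would shrink any difference between the media. I'll measure just the 80 kD band, normalize to α-tubulin, and send back a column headed "long-isoform RUFY1."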